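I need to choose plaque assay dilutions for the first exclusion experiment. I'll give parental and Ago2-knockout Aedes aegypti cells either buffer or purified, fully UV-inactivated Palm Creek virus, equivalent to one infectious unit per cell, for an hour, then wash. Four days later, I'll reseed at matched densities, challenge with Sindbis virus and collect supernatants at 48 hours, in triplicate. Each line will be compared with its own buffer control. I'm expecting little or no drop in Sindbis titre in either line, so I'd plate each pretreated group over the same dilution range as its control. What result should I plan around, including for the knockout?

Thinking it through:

Exclusion by insect-specific flaviviruses is normally a property of infected cells, where a replicating virus occupies membranes, uses host factors and keeps stimulating defences. Fully inactivated Palm Creek virus cannot sustain any of that. So I am asking whether one modest dose of particles could leave an effect lasting four days.

Competition at the cell surface seems unlikely to survive washing, membrane turnover and reseeding. Purification makes carryover of antiviral factors from the producer culture a small concern. Incoming particles might briefly trigger innate signalling, and one infectious unit does represent more than one physical particle, but the stimulus cannot renew itself as the cells divide. Matching densities removes most of any effect on growth.

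RNA interference is the more plausible route to memory, since mosquito cells can copy viral RNA into DNA that supports small RNA production. Here, though, the template is scarce and damaged, there are no replication intermediates, and a flavivirus offers essentially no matching sequence for targeting an alphavirus. I therefore see no likely Ago2-dependent protection for the knockout to lose. Nor should removing Ago2 revive inactivated genomes. Aedes lines can carry persistent viruses whose levels may change without Ago2, but those would be shared by each line's treated and buffer wells.

The knockout may yield more Sindbis than the parental line because it lacks an antiviral defence. That would shift both of its groups together, and I cannot predict the size of the shift. Sampling at 48 hours might also hide a slight early delay, which would only bring the paired titres closer.

With good confidence, I would plan around little or no reduction in either line, including the knockout. Plate each pretreated group over the same tenfold series as its own control, carrying both knockout groups one dilution further if their baseline is unknown.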